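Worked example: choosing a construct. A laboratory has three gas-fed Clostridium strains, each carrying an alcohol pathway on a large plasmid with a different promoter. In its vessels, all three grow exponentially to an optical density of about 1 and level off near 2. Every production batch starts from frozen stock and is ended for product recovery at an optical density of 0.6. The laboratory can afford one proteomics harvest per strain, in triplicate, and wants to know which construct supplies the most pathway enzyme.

Harvest timing needs particular care when production continues after growth slows. Strains that look alike early can diverge by stationary phase, and plasmid expression can fall despite selection, so such processes are better judged on entry to stationary phase. Here, however, every batch ends at an optical density of 0.6, well within exponential growth. All the product is made by growing cells, and the usual mid-exponential harvest is appropriate.

1. Confirm the growth curves with a pilot that records optical density, pH and product. Choose a sampling density within the production window, such as 0.5.
2. Grow three cultures of each strain with ample gas. Use the same antibiotic exposure and pH regime throughout, since differences in either can distort the comparison.
3. Collect 15–50 mL as each culture reaches the chosen density, favoring larger volumes for thin cultures. Chill the samples and centrifuge at 4,000 × g for 10 minutes at 4 °C. Store the pellets at −80 °C and retain the supernatants for product analysis.
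4. Measure each enzyme against peptide standards, and report nanograms per microgram of soluble protein. Include a native carbon-fixation enzyme as a benchmark, without assuming that it is identical among strains.
5. Add the values for each operon and for the complete pathway. Rank the strains by their totals, checking that a high total does not mask one poorly expressed operon.
6. Where expression is low, test for plasmid loss or deletions before blaming the promoter.
7. Compare the ranking with titers at the end of the production batch. Enzyme abundance does not guarantee output, so titers take precedence if the two disagree.

The laboratory can select its construct from these results. Should it later move the pathway into the chromosome, it should repeat the comparison with the integrated strains.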